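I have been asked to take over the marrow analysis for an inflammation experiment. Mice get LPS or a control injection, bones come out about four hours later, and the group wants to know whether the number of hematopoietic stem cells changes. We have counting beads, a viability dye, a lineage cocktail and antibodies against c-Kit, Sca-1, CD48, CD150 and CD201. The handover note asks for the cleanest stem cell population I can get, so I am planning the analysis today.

A rushed answer would announce a loss of stem cells that never happened. Stacking every marker for purity makes CD201 compulsory, and both its transcript and its surface protein are well down four hours into an LPS response. I would be throwing away the very cells that responded. Swapping it in for Sca-1 has the same defect.

So my count ends at live, single, Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, with matching boundaries for all mice. For each bone, I will multiply the cell-to-bead event ratio by the beads added and divide by the share of marrow stained.

Only then will I look at CD201, using a fluorescence-minus-one tube to record positive and negative counts, percentage and brightness. I expect cells to move into the negative subset while the sum holds. I should not dismiss those as contaminants, since even in resting mice the negative subset can produce multiple lineages.

I have only slim grounds for trusting the sum beyond four hours, 35 μg intraperitoneally and C57BL/6 mice. If our protocol differs, I will pilot several time points and watch for rising Sca-1 drawing progenitors in.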